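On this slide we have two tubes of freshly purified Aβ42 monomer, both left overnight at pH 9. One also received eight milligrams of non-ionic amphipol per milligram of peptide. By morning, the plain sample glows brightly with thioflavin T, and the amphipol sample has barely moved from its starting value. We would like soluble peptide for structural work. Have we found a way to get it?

Most people would compare the readings and announce inhibition. Yet monomer in amphipol can form abundant fibrils that barely light up, perhaps because polymer coats them and blocks the dye. That mechanism is unproven. Now change the order: make oligomers in detergent, add amphipol, and remove the detergent. That preparation can stay fibril-free, and it is also dim. Fluorescence hardly separates these opposite outcomes. So examine both our tubes by negative-stain electron microscopy at the same time point, comparing several fields. If the dim tube is full of fibrils, your dye is under-reporting.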